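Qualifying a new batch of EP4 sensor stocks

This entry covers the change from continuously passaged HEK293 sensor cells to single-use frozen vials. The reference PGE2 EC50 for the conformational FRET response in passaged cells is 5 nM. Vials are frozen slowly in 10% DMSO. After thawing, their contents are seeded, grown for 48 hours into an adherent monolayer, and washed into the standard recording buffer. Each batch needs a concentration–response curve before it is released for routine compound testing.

Use the standard dilution series around 5 nM, and compare the result directly with the reference.

A higher range is called for when prostanoid receptors are assayed in permeabilized cells or fragments, including fragments made by freezing and thawing. Affinity can then fall despite matched buffer, raising the EC50 roughly 10- to 30-fold in membranes. Evidence for this varies between laboratories, so anyone using such material should check it against intact cells. Here, the thawed cells have attached and grown for two days. They are intact when measured, and no allowance is needed.

1. Inspect the monolayer before washing. It should have its usual shape and density, because poor growth gives weak, noisy signals.
2. Include passaged cells at a similar density on the same plate. They let you distinguish a batch fault from a dilution error.
3. Prepare final PGE2 concentrations of 0.15, 0.5, 1.5, 5, 15, 50, 150 and 500 nM. With a Hill slope of one, these span about 3% to 99% of the response and define both ends of the curve.
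4. Run triplicates and vehicle controls at one solvent concentration, so that solvent effects cannot be mistaken for a response.
5. Record the baseline, add agonist and wait for a stable signal. Reading early underestimates the response to low doses.
6. Subtract the vehicle response and review the raw amplitudes. Confirm that the highest doses agree before normalizing, since percentages can hide weak sensor expression or a missing plateau.
7. Fit a four-parameter logistic curve to each culture. Release the batch if its EC50 and amplitude meet the lab's normal acceptance limits, and record the batch number with the fit.
8. If the batch fails, check the agonist stock, pipetting and cell health, then repeat. A large loss of potency is not expected in recovered cells and should be investigated.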